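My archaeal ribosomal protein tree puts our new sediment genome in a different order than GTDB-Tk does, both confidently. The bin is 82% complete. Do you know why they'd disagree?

My first suspicion is a mixed bin, followed by a model artefact. GTDB-Tk places genomes using 53 archaeal markers that only partly overlap yours, and either analysis can be confidently wrong. Being 82% complete is rarely enough to explain it.

- The ribosomal proteins may come from another organism. Many sit together, so one misbinned contig can decide your tree. Compare that contig's coverage, GC and gene affiliations with the rest, run GUNC, and rebin if it stands out.

- Long branches or compositional bias may be misleading one method, especially near DPANN or halophiles. Rerun in IQ-TREE with LG+C60+F+G, then again without the most biased sites.

- Your references may lack the closest relatives or use different names. Add GTDB representatives from both orders and label everything from the same release, since NCBI and GTDB orders often differ.

- The genome may belong to neither order. Check the RED value and warnings in the GTDB-Tk summary, and whether it branches outside all known members.

Compare the names first, as that takes minutes, then check the contigs. If both are fine, analyse the two marker sets with identical taxa and the same mixture model. Should they still conflict, report the genome at the lowest rank they agree on and show both placements.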